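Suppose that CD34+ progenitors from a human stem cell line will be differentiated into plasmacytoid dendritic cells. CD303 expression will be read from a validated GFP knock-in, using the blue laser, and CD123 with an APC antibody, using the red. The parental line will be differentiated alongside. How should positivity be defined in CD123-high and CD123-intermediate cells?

Spillover is the customary concern, but these well-separated fluorophores use different lasers. The obvious negative sample lacks the entire label, and such comparisons can mistake general stickiness for specificity. Thus a compound may appear to stabilise one protein domain selectively when even detergent does so, probably through weak surface binding. In antibody-stained cord blood cultures, intermediate cells can similarly appear CD303-positive, probably through CD64, which is why human IgG is combined with an Fc blocker.

That error requires a labelled antibody in the CD303 channel. Here the cells make the label themselves, and captured antibody cannot produce GFP.

Use the ordinary reporter control. Stain both lines identically for CD123, set each population's GFP threshold above the corresponding parental autofluorescence, and report the fraction exceeding it.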